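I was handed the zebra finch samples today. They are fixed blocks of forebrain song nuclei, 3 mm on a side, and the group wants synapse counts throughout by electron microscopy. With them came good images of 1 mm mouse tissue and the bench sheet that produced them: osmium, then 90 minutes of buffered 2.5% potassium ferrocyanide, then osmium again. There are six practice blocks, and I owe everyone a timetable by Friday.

My first instinct is to multiply everything by nine, since the depth triples. That is reasonable for getting osmium in. But ferrocyanide can take osmium back out, beginning at the outside, so my rim could fade while the middle is still waiting. Left very long at room temperature, a block could fall apart. Keeping 90 minutes risks a gradient instead.

Could I just stop at 12 hours? Some labs see damage past that point, but 17–22 hours with further osmium can work well for 2 mm brain. The disagreement is unexplained, and I can't assume finch behaves like mouse.

I'll look for a protocol validated for tissue like mine and use every step of it. Failing that, I'll split one block to verify that osmium has reached the middle. The other five get 1.5, 6, 12, 18 and 24 hours of room-temperature ferrocyanide, then identical finishing. Under the electron microscope I'll compare each edge with its core, and take the earliest time with crisp central membranes and no fading or crumbling outside.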